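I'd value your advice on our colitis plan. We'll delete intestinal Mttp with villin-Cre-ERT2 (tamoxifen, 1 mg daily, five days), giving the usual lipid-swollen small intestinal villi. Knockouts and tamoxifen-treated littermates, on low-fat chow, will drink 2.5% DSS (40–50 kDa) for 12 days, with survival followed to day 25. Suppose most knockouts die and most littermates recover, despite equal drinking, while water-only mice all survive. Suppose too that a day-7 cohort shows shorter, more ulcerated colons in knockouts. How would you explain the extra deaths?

DSS damages colonic epithelium, letting bacteria drive inflammation, and survival depends on limiting and repairing that injury. Mttp deletion blocks chylomicron export, so I wonder whether your knockouts might simply be too undernourished to withstand an ordinary colitis. But low-fat chow limits the fat malabsorption, water-only knockouts survive, and reduced reserves alone wouldn't readily explain the extra ulceration already present at day 7. Tamoxifen exposure and DSS intake are matched, too.

I'd attribute the extra deaths to more severe colitis, with barrier failure, bleeding and fluid loss. Losing intestinal Mttp makes the colon more vulnerable to DSS, although these results don't say whether it acts locally or through altered lipid handling upstream.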